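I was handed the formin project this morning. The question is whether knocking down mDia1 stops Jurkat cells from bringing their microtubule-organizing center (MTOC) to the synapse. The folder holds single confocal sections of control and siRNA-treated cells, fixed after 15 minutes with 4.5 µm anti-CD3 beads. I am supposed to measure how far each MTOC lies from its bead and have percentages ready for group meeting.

First, I need to move this comparison onto flat stimulatory glass. Jurkat cells can engulf these beads efficiently, so a short distance might only mean that the bead is in the cytoplasm. I will settle cells carrying mouse anti-CD3 onto anti-mouse IgG-coated chambers for 15 minutes at 37°C, then score z-stacks for MTOCs centered against the glass. The old sections support only "proximity, possibly from engulfment." If we extend this to primary cells, I will check their uptake in membrane-stained stacks, accept only external beads, and abandon beads if uptake is frequent.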